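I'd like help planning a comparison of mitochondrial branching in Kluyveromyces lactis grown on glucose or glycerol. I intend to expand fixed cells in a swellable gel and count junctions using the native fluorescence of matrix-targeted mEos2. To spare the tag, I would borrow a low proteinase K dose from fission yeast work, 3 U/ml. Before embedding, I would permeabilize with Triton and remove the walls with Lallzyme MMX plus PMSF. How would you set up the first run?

A quick junction count could report a preparation artifact as a difference in branching, since neighboring tubules merge in poorly expanded cells. In fission yeast at your proteinase K dose, PMSF in the Lallzyme step turns uniform fivefold expansion into a mixture of unexpanded, distorted and partly expanded cells. K. lactis may respond differently, so start without PMSF and tune both digestions together.

1. Assay your proteinase K by tyrosine release from casein. Even a new bottle can be a third weaker than labeled, and underdosing also spoils expansion.

2. Fix cells from each medium and skip the early Triton. This saves about a third of the signal for one mScarlet-I fusion, though your gain with mEos2 needs measuring.

3. Digest with Lallzyme for two hours at 30°C. I can't say whether 10 or 100 mg/ml is the right dose, so try both with your lot and inspect wall removal.

4. After gelation, digest for 30 minutes at 37°C in buffer containing 0.2% Triton. Give matched gels either 3 U/ml of measured proteinase K activity or a higher dose.

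5. Expand in water and compare cell dimensions with those of unexpanded cells. Record shape, variation in expansion and mEos2 brightness. If you want to evaluate PMSF, split the same fixed batch into untreated, solvent-only and inhibitor portions, each at both proteinase K doses.

6. With the digestions settled, add 0.05% fresh glutathione during gelation. Expect at best a modest, variable benefit. Higher amounts soften the gel without brightening it, and at 0.4% it will not set.

7. Retitrate proteinase K whenever you change the wall enzyme or its lot.

Count branches using the brightest condition that expands cells uniformly from both glucose and glycerol.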